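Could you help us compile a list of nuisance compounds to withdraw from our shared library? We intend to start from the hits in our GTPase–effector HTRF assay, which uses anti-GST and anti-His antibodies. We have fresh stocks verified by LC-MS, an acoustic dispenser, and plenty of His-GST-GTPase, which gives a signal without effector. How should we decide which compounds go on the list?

Degraded stocks often get good compounds blacklisted, but yours are fresh and verified.

The convenient test reagent on your shelf, though, is itself something a drug could bind. When a test for interference includes a biological target, it can respond to that target's ligands as well as to compounds that spoil detection, and the readout won't say which.

Here, a true GTPase ligand can dim the His-GST-GTPase signal. Possibly some energy transfer occurs between molecules paired through GST, and the ligand changes their association. The explanation is unproven and the evidence sparse, but a list drawn from this reagent could be too long, and would deny useful ligands to everyone who shares the library.

Don't list anything merely for being active without effector. Make His-tagged GST as a tag-only control. Titrate His-GST-GTPase to match your primary signal, then use His-GST at that same concentration, with the same antibodies and buffer. Run dose responses in all three assays, watching the 620 nm donor channel for optical effects. List compounds that inhibit His-GST at doses comparable to those in the primary assay. Those that spare it stay in the library, and any of them that inhibit His-GST-GTPase should be tested by thermophoresis or SPR for binding to GST-free GTPase.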